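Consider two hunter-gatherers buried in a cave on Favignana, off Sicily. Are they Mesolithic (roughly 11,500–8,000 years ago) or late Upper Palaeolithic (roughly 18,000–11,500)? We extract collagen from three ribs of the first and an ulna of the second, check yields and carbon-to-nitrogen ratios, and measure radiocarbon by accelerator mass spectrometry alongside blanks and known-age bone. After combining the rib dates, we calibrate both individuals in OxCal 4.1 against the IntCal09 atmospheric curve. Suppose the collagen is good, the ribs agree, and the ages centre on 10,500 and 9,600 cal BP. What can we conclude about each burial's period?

Collagen takes its carbon mainly from dietary protein, and an atmospheric calibration assumes that this came from land. Seafood, plausible at this site, carries older carbon and makes bone date too old. However, the Mediterranean reservoir offset is roughly 400 radiocarbon years, so even an entirely marine diet would move these ages only to roughly 10,000 and 9,100 cal BP, and a mixed diet would move them less. That shift takes both further from the Palaeolithic boundary and leaves them well above 8,000 years.

With good collagen and agreeing rib dates, we can conclude that both burials are Mesolithic, the first at about 10,500 cal BP and the second at about 9,600.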